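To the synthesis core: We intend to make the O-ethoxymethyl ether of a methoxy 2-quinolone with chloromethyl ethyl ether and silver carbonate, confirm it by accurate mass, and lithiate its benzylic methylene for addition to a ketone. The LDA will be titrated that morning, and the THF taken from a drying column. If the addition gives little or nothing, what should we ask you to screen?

Reply: Weak base is everyone's first suspect, but your titration excludes it. We would look at the earlier step, where a molecule with two nucleophilic ends meets a reagent outside the usual scope of the directing rule. A different mode of reaction can reverse which end wins, and weighing the product cannot reveal that.

In methoxy 2-pyridones, this reagent with silver carbonate can react only at nitrogen, probably because it behaves more like an oxocarbenium ion than an alkyl halide. The product can then show the proper anion colour and still refuse a ketone. Your ring has the same two ends, so we might be screening lithiations on the wrong compound. This is only a suspicion, however. A quinolone can apparently alkylate on nitrogen even in DMF, and such material can still add to a ketone.

Ask us first for carbon and HMBC spectra. The protecting group's methylene should fall near 91 ppm on oxygen, or at 71–78 ppm on nitrogen, with its protons correlating to both carbons beside that atom. If it is on nitrogen, we would try the silver-free conditions that give about 4:1 O:N with a pyridone: dry DMF at 0.3 M, 2 equivalents of diisopropylethylamine and 3 of chloride, for 3 hours at room temperature under carcinogen precautions. We would assign the products afresh, vary solvent polarity if necessary, and test each isolated isomer with your ketone before screening any bases.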